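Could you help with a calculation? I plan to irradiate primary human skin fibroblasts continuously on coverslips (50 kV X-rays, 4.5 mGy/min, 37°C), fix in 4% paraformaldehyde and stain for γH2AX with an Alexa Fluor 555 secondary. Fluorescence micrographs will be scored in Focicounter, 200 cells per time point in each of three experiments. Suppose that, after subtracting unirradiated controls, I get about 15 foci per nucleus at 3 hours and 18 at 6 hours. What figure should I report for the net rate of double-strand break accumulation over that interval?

At 4.5 mGy/min, the cells receive 0.27 Gy per hour, reaching 0.81 Gy at 3 hours and 1.62 Gy at 6 hours. A rough yield of 25 to 35 breaks per Gy implies 7 to 9 new breaks per nucleus per hour, against an observed gain of only three foci in three hours.

Merging of neighbouring foci could flatten the count, and subtracting sparsely labelled controls would not cancel that error. However, concealing a doubling from 15 to 30 would require losing about 40% of the foci. With around 20 foci in a nucleus of roughly 200 µm², merging at separations below 0.7 to 1 µm would lose roughly 5 to 15%. The loss is slightly greater at 6 hours, so it could trim the slope by a few tenths of a focus per hour, but could not create the plateau.

Repair accounts for the flattening well. Production of 8 foci per hour with a plausible half-life of about 1.7 hours predicts roughly 14 at 3 hours and 18 at 6 hours, as formation and removal approach balance.

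The figure to report is therefore (18 − 15)/(6 − 3), or about 1 excess focus per nucleus per hour, corresponding to a net accumulation of roughly one double-strand break per cell per hour as estimated by γH2AX. It should be described as the average between 3 and 6 hours, with uncertainty taken from the three experiments' slopes.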